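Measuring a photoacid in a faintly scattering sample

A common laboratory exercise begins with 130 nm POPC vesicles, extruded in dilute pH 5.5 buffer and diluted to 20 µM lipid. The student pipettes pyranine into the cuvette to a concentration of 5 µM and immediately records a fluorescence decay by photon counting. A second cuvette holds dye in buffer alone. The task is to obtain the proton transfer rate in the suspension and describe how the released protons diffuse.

The expected rate depends on where the dye is. Pyranine enclosed in small POPC vesicles faces tens of millimolar inner-leaflet lipid and can transfer its proton at about half the bulk rate. Membrane interaction is the likely, though unproven, cause.

Here the dye was added after the vesicles had formed. It is highly charged and does not appreciably cross intact bilayers during a brief measurement. It therefore stays in the outer solution, where lipid is over a thousand times less concentrated than it would be for trapped dye. The standard aqueous treatment is appropriate, and gel filtration would simply remove the dye of interest.

First, excite near 400 nm and collect the protonated form's emission at 440–470 nm, using a filter to reject scattered excitation light. At pH 5.5, nearly all the ground-state dye is protonated. A blank containing only vesicles will reveal any remaining scatter.

Second, record the instrument response with a scattering sample. Transfer takes about 110 ps, so instrumental broadening matters.

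Third, fit the initial decay with a model convolved with that response. Start k_PT at the bulk value of 9 ns⁻¹ and allow it to vary. The initial decay rate is approximately k_PT + 1/τ, where τ ≈ 5.5 ns is the excited-state lifetime.

Fourth, examine the tail, which arises when released protons recombine with excited dye. Remove the lifetime contribution using p(t) ∝ I(t)exp(t/τ), and plot log p against log t. The late slope is about −d/2 for diffusion in d dimensions, giving −3/2 in open solution. Buffer can distort this slope by capturing protons.

Finally, analyze the cuvette without vesicles in the same way. The two rates should agree, and a value near 9 ns⁻¹ can be accepted as the rate in the water surrounding the vesicles.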